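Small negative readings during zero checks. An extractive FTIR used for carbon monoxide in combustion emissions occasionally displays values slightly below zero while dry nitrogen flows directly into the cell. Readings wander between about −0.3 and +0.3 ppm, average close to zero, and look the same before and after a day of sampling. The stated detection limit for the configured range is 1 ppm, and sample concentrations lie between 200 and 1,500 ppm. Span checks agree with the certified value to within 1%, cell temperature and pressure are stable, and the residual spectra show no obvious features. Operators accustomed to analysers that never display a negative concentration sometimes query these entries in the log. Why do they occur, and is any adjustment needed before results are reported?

No adjustment is needed. These readings are normal measurement noise around a good zero.

An FTIR calculates concentration by fitting reference spectra to the measured absorbance. With no carbon monoxide present, random noise makes the fitted amount slightly positive about half the time and slightly negative the rest. Analysers that never show negative values generally have similar scatter but suppress it in the display.

Here the variation of ±0.3 ppm is well within the 1 ppm detection limit and amounts to only 0.15% of the lowest sample concentration. The unchanged zero, good span agreement and featureless residuals all indicate that the instrument is working properly.

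Report the sample results as measured and retain the signed zero readings in the log, because replacing negatives with zero biases the average upwards and can hide drift. Investigation would be warranted only if the zero developed a persistent offset, became noticeably noisier or exceeded the method's tolerance. A line in the operating procedure stating that small readings of either sign are expected on nitrogen should settle most queries.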